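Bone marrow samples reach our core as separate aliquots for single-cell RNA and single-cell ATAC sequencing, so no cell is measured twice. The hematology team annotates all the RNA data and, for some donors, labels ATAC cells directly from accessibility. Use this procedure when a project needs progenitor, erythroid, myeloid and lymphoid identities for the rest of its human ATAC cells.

Steps 1 and 3 are the standard route. Any departure involving supervision must pass step 5.

1. **Build the joint embedding without cell labels.** Supply GLUE or bindSC with counts, peaks and prior peak–gene relationships. Avoid binarizing both assays, which often lowers accuracy. Although an RNA classifier on the latent layer looks like a free improvement, it usually adds nothing and tends to harm GLUE even on shared types. It can also make uncertainty less useful for spotting ATAC-only populations.

2. **Check for paired marrow data.** Bridge or paired GLUE can do better with a good paired reference. Do not count on that when it detects only about a thousand ATAC features per cell.

3. **Bring in the labels last.** Give each ATAC cell the most frequent identity among its 30 nearest RNA cells. This uses the annotations without moving the embedding.

4. **Treat supervision as an experiment.** Minimize original loss + λ × RNA cross-entropy, with λ = 0 as the control. Repeat over a fixed set of seeds and leave step 3 unchanged, so that differences reflect the loss. For GLUE, expect the control to come out ahead.

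5. **Decide using ATAC cells.** Compute balanced accuracy, the mean of per-type recalls, on independently annotated shared types. Tune λ and evaluate it on different donors. Accept supervision only when the improvement is larger than run-to-run variation. RNA separation cannot decide this, because the loss directly encourages it. Projects lacking ATAC annotations keep the method's default.

6. **Investigate low scores.** In annotated donors, remove modality-specific types and then match type proportions, as both often help and can expose a composition problem. Correlate each type's expression and ATAC gene activity across 2,000 variable genes, because poorly matching types tend to be missed.

7. **Recheck when changing methods.** Supervision can substantially help scDML and is part of scJoint's design. Little is established about tuned weights or other supervision schemes, so put them through steps 4 and 5.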